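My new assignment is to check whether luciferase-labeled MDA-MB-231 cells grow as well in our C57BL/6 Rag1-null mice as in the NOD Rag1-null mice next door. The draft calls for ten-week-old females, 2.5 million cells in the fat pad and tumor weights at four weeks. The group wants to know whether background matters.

I should give each strain a flank group as well as a fat pad group. The parental line's growth advantage in NOD is evident subcutaneously and undetectable in the fat pad, so the draft could falsely reassure us. I won't simply swap sites, since other host effects, such as that of stromal integrin α11, show up only in the fat pad. All four groups will be females with matching implantation and analgesia. I'll test strain against site as an interaction and write up any null as applying to that site only.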